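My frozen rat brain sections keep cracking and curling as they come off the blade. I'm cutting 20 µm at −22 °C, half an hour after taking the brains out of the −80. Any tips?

Your tissue is most likely too cold. Brain at 20 µm usually cuts best at about −16 to −18 °C if unfixed, and half an hour may leave the core colder than the chamber. Warm the cryostat, including the specimen head if it is controlled separately, and equilibrate for an hour. Sucrose-protected, fixed brain often prefers nearer −20 °C.

For a quick test, hold a gloved thumb against the block face for a few seconds, then cut. If the next couple of sections improve, temperature is the cause. Otherwise, try these in order:

1. Adjust the anti-roll plate so it sits parallel to the blade and projects just beyond the edge. Keep it clean and cold, or guide sections with a chilled brush.
2. Move to a fresh stretch of blade, especially if splits run along the cutting direction in the same place each time.
3. Tighten the blade and chuck, check the OCT bond, and cut slowly and evenly. Looseness causes chatter parallel to the edge.
4. Inspect the block for existing cracks from freezing. Support damaged brains with OCT, and freeze future ones in isopentane at about −40 °C, avoiding prolonged immersion.

If sections start bunching or sticking, go back down two degrees. Moving the brains to −20 °C the evening before saves the wait.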